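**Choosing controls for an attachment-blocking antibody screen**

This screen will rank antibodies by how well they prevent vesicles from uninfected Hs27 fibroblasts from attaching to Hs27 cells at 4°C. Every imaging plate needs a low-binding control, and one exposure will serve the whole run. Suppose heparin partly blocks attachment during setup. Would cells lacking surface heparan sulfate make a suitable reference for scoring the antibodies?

Cold attachment in this system goes up about 2- to 2.5-fold when heparan sulfate is digested from either cells or vesicles, even though the preparations bind heparin and are partly blocked by it. Assuming that digested wells mark minimum binding could therefore invert the scoring scale.

1. **Run a pilot with paired mock and digested wells.** Results are not uniform between labs, so the direction needs checking here.
2. **Digest for one hour at 37°C.** Use heparinases I and III at 1.2 and 0.6 milliunits/mL, respectively, and immunostain to verify removal.
3. **Bind 5 × 10^10 labeled vesicles/mL for one hour at 4°C, then wash and fix.** Equal dosing makes the wells comparable.
4. **Fix one exposure that leaves the brightest wells unsaturated.** Allow for a several-fold gain in signal as well as a loss, because clipping understates an increase.
5. **Assign controls after repeating the pairs.** Every antibody score depends on this choice. Accept digested cells as the low control only if their binding falls, and otherwise define the floor with vesicle-free wells.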